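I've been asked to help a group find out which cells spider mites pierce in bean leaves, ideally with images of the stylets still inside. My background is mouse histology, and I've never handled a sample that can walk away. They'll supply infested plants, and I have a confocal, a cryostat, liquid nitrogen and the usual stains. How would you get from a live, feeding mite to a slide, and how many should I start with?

I'd freeze the mites as they feed, then image cleared whole mounts, since a stylet only a few microns thick rarely stays within one section. Start with about 200 adult females, 20 on each of ten leaf pieces, and expect only a handful of good images.

Put 1 cm squares underside up on wet cotton, which keeps the mites from leaving, and let them settle for an hour or two. When most are stationary with mouthparts down, gently lift each piece and plunge it into liquid nitrogen. Fixative alone gives them time to withdraw. If plunging sweeps them off, hold the piece mites down and pour nitrogen on the upper face, so the leaf shields them. That's an aphid technique, so check on a few pieces that it helps with mites.

Transfer to individual tubes of 3:1 ethanol and acetic acid precooled on dry ice. Leave for two days at -80°C, then overnight at -20°C, before warming. Rehydrate gradually and clear in lactic acid for a day or two. Always pipette solutions off rather than moving the leaf, because mites detach easily.

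Mount with spacers, find attached mites in brightfield, and take z-stacks at 0.5 to 1 µm steps, trying 405 and 488 nm for cuticle and wall autofluorescence. Follow the stylets into the mesophyll, as they usually enter through stomata or between epidermal cells. If walls are faint, wash well and add calcofluor.

If the tips remain obscured, fix pieces with attached mites in formaldehyde, secure them in gelatin, cryoprotect in sucrose and cut 20 to 30 µm serial cryosections.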